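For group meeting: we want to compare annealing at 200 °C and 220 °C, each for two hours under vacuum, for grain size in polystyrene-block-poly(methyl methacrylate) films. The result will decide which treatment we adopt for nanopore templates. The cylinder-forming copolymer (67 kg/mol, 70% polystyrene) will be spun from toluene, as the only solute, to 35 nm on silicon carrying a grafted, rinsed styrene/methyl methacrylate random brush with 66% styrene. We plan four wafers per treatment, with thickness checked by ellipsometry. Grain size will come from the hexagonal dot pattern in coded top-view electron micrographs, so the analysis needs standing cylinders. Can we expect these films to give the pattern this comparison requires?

Whether the cylinders stand depends on the two interfaces and the thickness, so let's start at the bottom. A brush with 66% styrene looks a little rich if we're thinking of lamellae, where neutrality lies in the upper fifties. But this copolymer is 70% polystyrene, and the window for standing PMMA cylinders shifts towards more styrene, so 66% is a suitable composition. Grafting and rinsing should mask the oxide, which would otherwise attract PMMA, without leaving loose chains behind.

The free surface could be more awkward, since a polystyrene skin would favour lying cylinders. Polystyrene does have the lower surface energy at cooler annealing temperatures, but by 200 to 220 °C the two blocks are very nearly matched. With the copolymer as the only solute, there's also no additive to migrate upwards and tip that balance.

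What about thickness? At 67 kg/mol I'd estimate a cylinder spacing of 35 to 40 nm, so the film is about one period thick. A lying layer could fit at roughly that thickness, but it gains little when neither interface strongly prefers a block. The film is also thin enough for the orientation set by the brush to carry through to the top, and ellipsometry will catch a spinning error.

Could the hotter treatment destroy the order? With about 650 monomers per chain and an interaction parameter near 0.035, χN is around 23, against a threshold of roughly 15 at this composition. That parameter changes only weakly with temperature, so both treatments should stay ordered. Both are also about 100 degrees above the glass transitions, giving the chains mobility, while vacuum suppresses oxidation and 220 °C is below the range of rapid PMMA backbone breakdown.

Then we have to see the dots. The blocks have modest contrast initially, but PMMA recedes under the electron beam, and removing it to make the templates leaves pores at the same positions. Either way, the lattice that defines the grains is retained. Coded images and four wafers per treatment then let you judge the difference against wafer-to-wafer scatter.

So yes, I'd expect standing cylinders and a usable hexagonal dot pattern at both temperatures. Run the comparison as planned.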